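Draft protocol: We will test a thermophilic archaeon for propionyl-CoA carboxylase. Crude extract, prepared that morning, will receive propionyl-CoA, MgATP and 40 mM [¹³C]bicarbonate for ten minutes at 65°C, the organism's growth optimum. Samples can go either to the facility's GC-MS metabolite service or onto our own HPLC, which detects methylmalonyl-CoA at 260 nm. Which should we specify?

Comments: Heat damage to the enzyme is unlikely to be the problem at the organism's own optimum. The product, though, is held in a mixture that is still reactive, where early forms tend to be replaced by later ones. Leftover DNA primers, for instance, can become dimers during a cleanup incubation if active polymerase remains.

Here the vulnerable form is methylmalonyl-CoA, and its loss could make the HPLC report no enzyme. Hot extracts can hydrolyse it faster than it accumulates, without downstream metabolism. That is only suspected for this archaeon, so choose GC-MS, look first for the free acid, and include a check.

1. Spike authentic thioester into extract at 65°C. If it persists, HPLC is adequate. If it vanishes without giving methylmalonate, follow downstream products.
2. Otherwise, stop assay samples at 0, 5 and 10 minutes and dry them under nitrogen, avoiding hot acid.
3. Derivatise with MTBSTFA, and measure [¹³C]methylmalonate at m/z 290, corrected for natural abundance.
4. Require an increase that depends on ATP and propionyl-CoA.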